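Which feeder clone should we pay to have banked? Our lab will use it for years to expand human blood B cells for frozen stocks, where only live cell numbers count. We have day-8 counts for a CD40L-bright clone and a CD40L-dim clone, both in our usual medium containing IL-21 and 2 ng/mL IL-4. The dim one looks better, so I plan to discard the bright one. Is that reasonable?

Both clones were judged in medium containing IL-4. With IL-21, that cytokine can reduce B-cell survival and yield, and bright feeders aggravate the loss, so your ranking may vanish or reverse without it. Your stocks do not need IL-4. Retest both clones at matched densities in 10 ng/mL IL-21, with and without IL-4, using replicate wells from several donors, as clones may behave differently. Bank whichever supports the highest day-8 live count, probably in IL-21 alone. Keep some dim cells too, for seeding generously if you ever need IgE.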